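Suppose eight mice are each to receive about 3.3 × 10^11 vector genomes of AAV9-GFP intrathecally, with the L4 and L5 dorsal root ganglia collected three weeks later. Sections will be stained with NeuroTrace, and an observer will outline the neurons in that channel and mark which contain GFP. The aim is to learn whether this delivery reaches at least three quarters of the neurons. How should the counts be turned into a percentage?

Start with how a neuron enters the data. It must still be in the tissue, and it must take up enough Nissl stain to be outlined. If N neurons meet both conditions and G of them contain GFP, the usual estimate is p = G/N. This represents the remaining neurons provided that transduced and untransduced cells are equally likely to be outlined.

In mouse sensory ganglia after this treatment, however, some intensely GFP-positive neurons have no NeuroTrace staining. Call their number M. Each belongs in both the numerator and the denominator, so including them gives q = (G + M)/(N + M).

Subtracting gives q − p = (1 − p) × M/(N + M). This cannot be negative, so the omission pulls the estimate down. It also shrinks as p approaches one. The real size of the gap isn't established, and it may be small, especially above 90%. Because nothing inside the outlines reveals M, you have to look outside them.

1. Outline on NeuroTrace and calculate p.
2. Image the highest-expressing ganglia with GFP below saturation, so that it does not hide nuclei.
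3. Count the GFP-positive, Nissl-negative neurons with visible nuclei, and compare p and q for those same sections.
4. If the gap is too small to change your answer about three quarters, keep p.
5. If it matters, first try the search on all samples and report both values. The correction is unvalidated, and q could run high because only green cells are recovered.

Now return to the first condition. After this treatment, some dorsal root ganglion neurons are replaced by nodules of satellite glial cells. They appear in neither formula, so damage needs its own assessment. A workable way is to score hematoxylin and eosin sections blind for mononuclear infiltrates and nodules that replace neurons. Where you find lesions, state the result as a percentage of surviving neurons.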